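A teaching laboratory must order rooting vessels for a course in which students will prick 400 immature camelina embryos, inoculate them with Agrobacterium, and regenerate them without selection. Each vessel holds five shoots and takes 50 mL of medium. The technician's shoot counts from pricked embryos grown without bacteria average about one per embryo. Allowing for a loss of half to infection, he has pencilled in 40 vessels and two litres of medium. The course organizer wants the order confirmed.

**1. Is the order likely to be enough?**

It could fall badly short. The technician treats bacteria-free culture as the upper limit, but inoculating pricked camelina embryos can multiply their shoots two- to threefold. Checking inoculation on intact embryos would not warn him, because the gain depends on wounding. He needs the yield from both treatments together.

**2. How should he obtain that yield?**

He should excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination and pre-culture them for three days. At least three dishes of 20 go to each of five groups: untreated, inoculated only, pricked only, pricked and mock-inoculated, and pricked and inoculated. The last has priority.

Pricking means three to five punctures of the hypocotyl with a 0.3 mm needle. Inoculation follows at once, in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. He applies a 450 mbar vacuum for three minutes, releases it slowly, waits twelve minutes, blots, and co-cultivates for 48 hours at 21°C in darkness.

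All groups then spend four weeks on initiation medium, two on elongation medium, and four on rooting medium, with 150 mg/L Timentin and no hygromycin. Using dishes as replicates, he compares adventitious shoots per starting embryo and checks whether inoculation adds more with pricking than without.

**3. What should he order, and how firm is the figure?**

Vessels equal embryos multiplied by the combined treatment's yield, divided by five. A provisional three shoots per embryo gives 400 × 3 ÷ 5 = 240 vessels and twelve litres. He should recount during elongation before pouring, since the stimulation has little evidence behind it and may not hold for his genotype or strain. It might also come from media and handling, which the mock group tests. The allowance does not apply if the course adds selection.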